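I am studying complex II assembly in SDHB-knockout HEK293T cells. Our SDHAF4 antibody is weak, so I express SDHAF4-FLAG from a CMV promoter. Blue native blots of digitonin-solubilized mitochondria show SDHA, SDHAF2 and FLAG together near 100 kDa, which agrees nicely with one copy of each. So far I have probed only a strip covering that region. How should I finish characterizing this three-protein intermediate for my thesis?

What stands out is that you are overexpressing SDHAF4, a disordered protein of roughly 10 kDa. It can form a ladder of self-oligomers with one rung near 100 kDa, and it can make SDHA complexes run at about 1.5 to 2 times their masses. Where those complexes run near 150 kDa, your band is probably SDHA–SDHAF2, perhaps with free SDHA, plus separate SDHAF4 oligomers. Labs disagree on these positions, and some place all the complexes below 100 kDa, so establish your own as follows.

1. List the candidates: each free protein, self-oligomers, SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex.
2. Purify the components, including your tagged SDHAF4, and run each in a dilution series on native and SDS gels. Several native bands that become one in SDS suggest self-association.
3. Reconstitute the three complexes, verify their contents, and run them beside your extract. This matters most, because commercial markers cannot tell you where these complexes migrate. Keep the ternary complex at 4 °C, since it can shed SDHAF2 at room temperature.
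4. Probe full lanes for all three proteins, as your strip would miss a 150 kDa species. Compare any FLAG ladder with the purified one, and discount complexes whose standards miss your band. If you extend this to membrane subunits, first match detergent and lipid or spike the standards into extract. Such effects are untested for soluble SDHA complexes.
5. Compare knockout and rescue lines, measuring expression in each. A 100 kDa FLAG signal that survives SDHA deletion is probably independent of SDHA.
6. Co-immunoprecipitate across those lines. Recovery of SDHAF4 with SDHA should track whichever band holds their complex.

In your thesis, draw contacts only where migration and binding agree, show the other proteins separately, and mark inferences. A matching position does not exclude extra partners, and oligomers under CMV expression do not establish oligomers at natural levels.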